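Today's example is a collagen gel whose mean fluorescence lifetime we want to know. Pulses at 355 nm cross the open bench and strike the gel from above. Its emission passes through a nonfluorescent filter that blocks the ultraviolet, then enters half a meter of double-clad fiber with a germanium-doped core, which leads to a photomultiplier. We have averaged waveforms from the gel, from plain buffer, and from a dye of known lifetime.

The usual approach is to take the centroid of the whole waveform, and its weakness is that it counts all light, whatever produced it. That matters when ultraviolet pulses go out through the cladding of the same germanium-core fiber that brings the emission back. The fiber then fluoresces, mainly at its launch end, and this early burst drags the centroid forward. You would need enough fiber, perhaps 1.6 m, to delay the sample's light and gate the burst out.

But follow the ultraviolet on our bench. It reaches the gel through air and is blocked before the fiber. It never excites the core, so there is no burst to remove. Half a meter is fine, and we can use the whole pulse.

Subtract the constant baseline and calculate the centroid, ΣtI(t)/ΣI(t), where I(t) is the signal at time t. Do the same for the dye and subtract its known lifetime to obtain the instrument delay. The gel's centroid minus that delay is its intensity-weighted mean lifetime. Check that the buffer trace is flat, as you always would, and report the value.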